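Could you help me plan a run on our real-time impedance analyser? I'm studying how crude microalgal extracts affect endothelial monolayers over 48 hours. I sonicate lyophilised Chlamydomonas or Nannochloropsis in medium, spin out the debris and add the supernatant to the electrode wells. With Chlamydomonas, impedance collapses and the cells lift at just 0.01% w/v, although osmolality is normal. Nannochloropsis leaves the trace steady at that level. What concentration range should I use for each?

Remake both extracts from washed biomass before fixing a range. Even freshwater algae carry dried growth medium, which stays in your supernatant, and the electrodes register damage whatever its source. Your osmolality reading cannot clear the powder, since 0.01% of pure sodium chloride would add only about 3 mOsm/L.

First, disperse each powder gently at 10% w/v in isotonic medium. Sediment it at the minimum speed needed, set the liquid aside and do this once more. Keep the sonicator out of these steps, because the cells must stay whole. Then make up the original volume, disrupt cold, inspect for breakage and spin for 10 minutes at 200 × g.

Next, record washed extract, unwashed extract and the washes at matching powder equivalents, in tenfold dilutions from 1% to 0.0001%. Follow all 48 hours, because the evidence for washing covers only short exposures and has not identified the culprit.

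If the second wash damages monolayers, add a third. Measure protein and pigment in every fraction to exclude simple depletion. Finally, refine each washed threshold, start your range at half of it and confirm viability independently.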